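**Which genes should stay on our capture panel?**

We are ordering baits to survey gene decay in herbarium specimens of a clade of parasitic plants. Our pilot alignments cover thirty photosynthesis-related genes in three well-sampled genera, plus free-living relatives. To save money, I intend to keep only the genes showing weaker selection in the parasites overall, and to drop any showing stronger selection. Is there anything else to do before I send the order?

**Best answer**

Test the genera individually before dropping anything. RELAX estimates a single K for all test branches, using ω(test) = ω(reference)^K, where ω is dN/dS. A gene can show significant intensification overall (K > 1) because one genus dominates the fit, although it is relaxed (K < 1) in another. Your filter would throw away just the sort of gene you want.

Provided each genus is a well-supported clade, label its tips and internal branches as test, explicitly set the free-living plants as reference, and leave the other parasites unlabelled. Repeat for every genus and gene, keeping the reference fixed, and correct for multiple testing.

Where directions agree, use the overall result. Where they conflict, keep the gene if any genus is significantly relaxed. Also keep genes with verified premature stops or frameshifts, and remember that a nonsignificant test does not demonstrate conservation.

There is little evidence on how often the sign reverses, but tabulating the genus estimates beside the pooled ones will show whether it affects your panel.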